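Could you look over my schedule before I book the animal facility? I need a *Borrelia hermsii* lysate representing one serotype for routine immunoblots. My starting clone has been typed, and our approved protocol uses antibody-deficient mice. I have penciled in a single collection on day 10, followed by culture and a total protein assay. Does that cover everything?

I would move the collection forward and add typing. These bacteria change serotype on their own, so even antibody-deficient hosts will probably give you detectable mixtures by day 10. Book a small pilot with serial samples from about day 3. That starting point comes from immunocompetent mice, and the evidence overall is thin. Check each sample's vmp expression locus against your clone by restriction digest and raw sequencing trace. Then take the earliest day with adequate yield and purity, keep outgrowth brief, and type every final culture before lysing it.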